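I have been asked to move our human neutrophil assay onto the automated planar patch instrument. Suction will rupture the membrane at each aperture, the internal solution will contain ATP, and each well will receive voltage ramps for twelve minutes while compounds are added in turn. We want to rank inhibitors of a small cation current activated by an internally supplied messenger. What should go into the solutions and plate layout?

A chip dialyses a neutrophil just as a pipette does, so the swelling-activated anion current will climb during my compound additions, even with slightly hypertonic external solution. That rising background could make a good inhibitor look weak. Perforation would avoid it, but I need the messenger inside.

I'll substitute gluconate for external chloride and most internal chloride, holding internal ionic strength at 154 mM because low strength boosts the current. Gluconate retains about a sixth of chloride's permeability, so I also want 100 µM NPPB in every external solution. Its block is established in chloride; for gluconate I'm leaning on practical experience. I must confirm that our cation current tolerates it.

Before any plate runs without NPPB, several wells get the entire twelve-minute protocol with NMDG replacing permeant cations, osmolarity and ionic strength matched, and 100 µM free zinc. Negligible growth lets me omit it. Otherwise I'll compare blocker and vehicle wells, keep NPPB if it clears the growth, and redesign around perforated recording with an external activator if it doesn't.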